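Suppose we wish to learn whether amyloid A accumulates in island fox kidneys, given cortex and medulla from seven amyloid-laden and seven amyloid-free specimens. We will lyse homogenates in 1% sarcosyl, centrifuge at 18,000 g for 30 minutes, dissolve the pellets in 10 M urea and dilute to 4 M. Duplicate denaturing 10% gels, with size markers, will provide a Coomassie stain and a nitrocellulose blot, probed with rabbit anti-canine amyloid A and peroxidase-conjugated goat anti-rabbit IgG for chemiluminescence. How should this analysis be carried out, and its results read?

Amyloid fibrils resist sarcosyl and pellet, and urea releases their subunits. Amyloid A is only roughly 8–12 kDa, so run the 10% gels in a Tricine system and transfer briefly to 0.2 µm nitrocellulose. Load equal tissue equivalents, avoid heating in urea, and compare the extracts by Coomassie.

Could the secondary antibody bind fox proteins directly? The likeliest target is immunoglobulin, but most stays in the supernatant, and its chains run near 25 and 50 kDa, too high to be confused with the monomer.

A strong band near 8–12 kDa in amyloid-laden cortex or medulla, faint or absent in the corresponding amyloid-free tissue, indicates accumulation of insoluble amyloid A.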